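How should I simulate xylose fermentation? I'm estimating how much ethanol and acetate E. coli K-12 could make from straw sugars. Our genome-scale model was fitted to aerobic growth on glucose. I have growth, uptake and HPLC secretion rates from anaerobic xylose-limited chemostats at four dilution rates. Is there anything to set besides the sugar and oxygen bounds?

**Best answer:** Refit both ATP maintenance parameters using your xylose cultures. Maintenance soaks up whatever ATP the model believes was made, including errors in respiration. On glucose, the total is roughly 70 mmol/gDW/h in fast aerobic growth, yet only about 20 without oxygen, and almost flat across growth rates. Your inherited settings could therefore overstate product yields. Xylose needs its own numbers, though.

For each chemostat, block oxygen and fix growth and succinate secretion to your measurements. Adjust total maintenance J until the minimum xylose uptake equals the observed uptake. Regress J on growth rate, accepting a slope near zero if you get one. Merely scaling down the old line would preserve its shape.

Use the intercept as the maintenance reaction's lower bound and the slope as the biomass reaction's growth-associated cost. Edit ATP, water, ADP, phosphate and protons together, leaving the ATP incorporated into biomass alone.

Not every lab finds the same pattern, so keep your acetate, ethanol and formate rates out of the fit and see whether the revised model predicts them.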